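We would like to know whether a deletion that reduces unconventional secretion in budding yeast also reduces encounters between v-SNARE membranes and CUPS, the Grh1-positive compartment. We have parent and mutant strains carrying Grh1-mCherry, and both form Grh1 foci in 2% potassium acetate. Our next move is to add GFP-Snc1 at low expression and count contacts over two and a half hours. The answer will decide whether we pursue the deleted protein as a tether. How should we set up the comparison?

Change the reporter to Snc2 before counting anything. Weakly expressed GFP-Snc1 becomes diffuse in almost every acetate-starved cell, so both strains could score near zero and you might discard a real tether. GFP-Snc2 remains bright on the remodeled trans-Golgi network (TGN) and also labels smaller structures.

1. In both strains, insert one N-terminal GFP at the SNC2 locus under the SED5 promoter. Make matching SNC1 strains if practical, because the evidence for this choice is limited to one background and medium.

2. Build companion strains with GFP-Snc2 and Drs2 bearing three C-terminal mCherry copies, leaving Grh1 untagged. N-terminally tagged Tlg2 is an alternative for the early TGN. These integral proteins stay in the membrane, whereas starvation releases clathrin and PI4P sensors and could affect Sec7.

3. Examine growing cells. In the parent, Snc2 should be mainly internal and at large-bud necks, with about five TGN puncta per cell.

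4. Starve the strains side by side, and image early and late. Expect the parent's TGN to gather into one to three larger foci, with a minority of cells showing none.

5. Determine the fraction of cells with foci in each channel. Then measure Snc2 overlap with Drs2, which needs confirming because it is inferred from each protein's overlap with Tlg2.

6. Film the Grh1 strains with whole-cell stacks about every ten seconds, since contacts are brief. Fix the movie length and the definition of contact beforehand.

7. For each independent culture, divide the number of cells showing a contact by the number filmed. Repeat the calculation using only cells with both kinds of foci. Expect contacts in roughly a tenth of parental cells, so plan on hundreds of cells per strain.

If contacts fall while both compartments remain similar in number and brightness, tethering is worth testing directly. If the mutant loses Snc2 foci, investigate compartment formation or Snc2 sorting first. Neither outcome rules out a role for Snc1, since either paralog alone supports CUPS formation.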